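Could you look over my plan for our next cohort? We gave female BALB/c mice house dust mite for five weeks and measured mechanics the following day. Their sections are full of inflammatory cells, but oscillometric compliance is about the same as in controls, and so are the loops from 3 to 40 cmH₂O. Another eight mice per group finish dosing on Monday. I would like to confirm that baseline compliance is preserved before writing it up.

Please hold off on "preserved." Your two maneuvers typically show deficits of only 3% and 6% when full-range compliance is down by about 35%. Reaching 40 cmH₂O is insufficient, as the lungs also need to start empty.

On Tuesday, finish each recording with terminal degassing under deep anesthesia, using about five minutes of pure oxygen followed by five of tracheal occlusion. Slowly inflate to 40 cmH₂O, withdraw to −10, and compare deflation slopes (ΔV/ΔP) over a fixed window around 3–7 cmH₂O. Base your conclusion on that comparison.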